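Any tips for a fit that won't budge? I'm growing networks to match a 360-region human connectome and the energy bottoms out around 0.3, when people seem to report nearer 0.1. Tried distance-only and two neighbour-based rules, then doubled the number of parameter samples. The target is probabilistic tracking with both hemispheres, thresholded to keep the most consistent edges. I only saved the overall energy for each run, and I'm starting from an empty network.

Rerun your best few parameter sets, saving all four KS terms and plotting their distributions against the target. Energy is their maximum, so one may be setting the floor. My first suspect is the two-hemisphere target, since simple distance penalties handle callosal edges poorly.

- If edge length dominates, fit one hemisphere. If that helps, model interhemispheric edges separately.
- If clustering or degree dominates, check density and try 5 to 10%. Then seed with about a tenth of the target's edges, since neighbour rules initially have nothing to work with. Compare against a random seed of equal size.
- If the best parameters touch a search boundary, widen the range.

Values near 0.1 often come from coarser, single-hemisphere deterministic networks, so test your code on one before chasing that figure at 360 regions. Even a low energy mainly reflects short edges, through their effect on clustering, so check long-edge recovery and regional degree correlation separately if hub locations matter.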